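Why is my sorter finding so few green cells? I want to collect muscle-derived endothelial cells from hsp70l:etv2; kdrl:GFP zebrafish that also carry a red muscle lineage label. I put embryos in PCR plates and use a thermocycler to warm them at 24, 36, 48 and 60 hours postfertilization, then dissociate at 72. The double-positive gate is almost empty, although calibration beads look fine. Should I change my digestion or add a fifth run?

Best answer: First try deleting the last three runs. Etv2 normally acts briefly. One induction at 24 hours gives plenty of ectopic kdrl:GFP, whereas your schedule should leave next to none, even though kdrl is its target. The transcript outlasts a 12-hour gap, so you are approximating constant exposure. Fast muscle also stops being recruitable at around 30 hours, while later pulses can still do damage.

Split a clutch into one, two and four runs, each lasting 30 minutes at 38.5°C. Start everyone at 24 hours, harvest at 72, and give siblings without the Etv2 transgene identical heating.

Look at the embryos before digesting them. If green trunk cells are already missing, changing enzymes cannot recover them. Dim native vessels and cardiac edema confined to carriers implicate Etv2 exposure.

The evidence on repetition is qualitative, and the mechanism is unsettled, so run this check before booking a large sort. If you move to human cultures, also test several days of continuous ETV2, with and without withdrawal, because those cells can convert while it stays on.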